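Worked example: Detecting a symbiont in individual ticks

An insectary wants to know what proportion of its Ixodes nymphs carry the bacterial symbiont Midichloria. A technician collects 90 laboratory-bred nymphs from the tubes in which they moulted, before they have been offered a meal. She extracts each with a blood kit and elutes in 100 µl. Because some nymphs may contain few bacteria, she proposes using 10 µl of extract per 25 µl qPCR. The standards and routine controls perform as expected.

The choice of template volume depends on where the ticks have been. Specimens removed from a host can yield inhibitory extracts even when they look flat and have been purified with a blood kit. Some of those extracts lose a target completely, with no warning from late Cq values. For that material, one uses about 2 µl per reaction and validates it by counting spike failures for each target in dozens of extracts.

These nymphs were taken unfed from their moulting tubes. Laboratory-bred ticks in that state generally amplify normally at 10 µl, so the technician should proceed as proposed and divide the number of positives by the number tested.

The larger volume is useful here. For N copies in an eluate of volume V, testing a volume v detects the target with a probability of at most 1 − exp(−Nv/V). With 20 copies in 100 µl, this is 86% for 10 µl but only 33% for 2 µl.

Inhibition findings vary among laboratories, and a spiked extract among the routine controls provides a local check.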